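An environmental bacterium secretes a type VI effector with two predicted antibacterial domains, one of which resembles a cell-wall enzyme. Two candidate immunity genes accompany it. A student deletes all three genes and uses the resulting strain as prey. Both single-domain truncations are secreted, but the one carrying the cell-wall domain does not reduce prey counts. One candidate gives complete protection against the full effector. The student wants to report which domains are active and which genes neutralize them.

Question 1. Do these observations show that there is only one functional pair?

No. Deleting immunity does not guarantee susceptibility. The producer's species may withstand a delivered, functional domain, making both it and its immunity protein appear dispensable. Secretion checks and catalytic mutants cannot reveal an activity to which the prey is resistant. The mapping must be repeated in a susceptible second species. Evidence for this resistance comes from very few effectors, and its frequency is unknown.

Question 2. What must be prepared before using another species?

Test susceptibility by expressing each domain in a candidate such as laboratory E. coli, with a periplasmic signal peptide for the cell-wall enzyme and the secretion domain alone as a control. This does not test delivery.

Foreign prey lack immunity to the attacker's other effectors, whose killing would swamp the measurement. Identify them, ideally by comparing wild-type and secretion-deficient secretomes. Delete them along with the studied effector, retaining immunity and structural genes. The attacker should secrete Hcp but kill no more than a secretion-deficient mutant. Residual killing suggests an overlooked effector. Use catalytic inactivation if deletion impairs secretion.

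Supply this attacker with an empty vector, the full effector, or either truncation retaining the whole secretion domain. Confirm that the proteins are secreted and that the full effector restores killing.

Question 3. How are the competitions run and interpreted?

Give both prey species an empty vector, either candidate, or both. Test every attacker, including a secretion-deficient control, initially at four attackers per prey for four hours on agar. Adjust until full effector and empty vector separate clearly, then compare log counts within each species.

Protection against a truncation by just one candidate assigns a pair. Prey sensitive to both domains should need both genes against the full effector. Killing confined to foreign prey indicates prey-dependent activity, while no killing in either calls for other species or conditions.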